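The route used to deliver tamoxifen can make a survivable induced mutation look lethal. In adult mice where body-wide Rosa26-CreER switches both Mdm2 copies to I438K, a form that still binds the stress-response protein p53 but cannot mark it for degradation, intraperitoneal tamoxifen in sunflower oil causes diarrhea, gut damage and weight loss to humane endpoints. The same doses given subcutaneously leave weight and gut histology essentially normal, even though the allele recombines efficiently and p53 accumulates. The usual controls, identically injected wild-type and Cre-negative mice, cannot reveal this dependence on route. They lack the induced mutation, so their good health cannot distinguish a mutation that is lethal alone from one that is lethal in combination with the procedure.

1. Induce this allele subcutaneously. For mice over 20 g, a schedule that works is 3 mg of tamoxifen on day 1 and 2 mg daily on days 2–4. A possible reason for the intraperitoneal injury is that oil in the abdomen stresses the gut just as p53 builds up. Alternatively, the gut may receive more tamoxifen sooner, harming sensitized cells or switching the allele fast enough to expose a real phenotype. Subcutaneous dosing avoids the gut injury either way.

2. If mice with a different stress-sensitizing allele sicken around induction, compare routes before calling the genotype lethal. Give a few mutant littermates identical doses intraperitoneally or subcutaneously, weigh them daily, and assess histology and target-allele recombination in the gut on the same day, within humane endpoints. Injury only after intraperitoneal dosing, at similar recombination, indicates a route effect.

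3. Do not read survival as the absence of a phenotype. Subcutaneously induced I438K mice still have persistently raised plasma lipase, a sign of pancreatic damage, and a mild, transient rise in liver enzymes. They can stay outwardly healthy for months, but unswitched cells may repopulate tissues, so measure recombination again before concluding that the lost function is dispensable in the long term. Regardless of genotype, some males reach humane endpoints from hernias about two months after induction.

This route effect is known for one allele, one Cre driver and one dosing schedule, and whether it extends to other sensitizing alleles or other oils isn't established. It gives no reason to abandon intraperitoneal dosing in lines that already tolerate it, and subcutaneous dosing does not make complete Mdm2 deletion tolerable. By default, induce Mdm2 I438K subcutaneously, and with similar alleles, do not attribute illness after intraperitoneal induction to the genotype alone until you have compared routes.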